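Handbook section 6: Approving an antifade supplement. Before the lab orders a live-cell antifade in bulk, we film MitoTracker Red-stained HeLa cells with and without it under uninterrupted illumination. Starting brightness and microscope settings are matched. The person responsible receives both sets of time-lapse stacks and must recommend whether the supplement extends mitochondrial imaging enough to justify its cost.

1. Do not approve a supplement on whole-cell brightness. Illuminated mitochondria can lose dye to the endoplasmic reticulum (ER), where it remains fluorescent, so the worse medium can look better.
2. Segment mitochondria afresh in each frame, applying Otsu to a lightly smoothed copy. They move and dim, which defeats fixed masks and thresholds. Stop where masks capture ER or omit faint mitochondria.
3. Read mean mitochondrial (M), whole-cell (C) and cell-free (B) intensities from unfiltered, unrescaled images, so that frames remain comparable.
4. Graph M − B and C − B, each divided by its first value. An early rise in C, or slower decline than M, warns of escaped dye.
5. Track (O − B)/(M − B), with O measured in cytoplasm outside a slightly expanded mask, because misplaced dye spoils contrast.
6. Time swelling to 125% of initial width at half maximum, because bright mitochondria may still be injured.
7. Recommend purchase only if 20% mitochondrial signal loss comes usefully later, without worse leakage or swelling. Recheck at neighbouring thresholds, since this segmentation is only a practical convention.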